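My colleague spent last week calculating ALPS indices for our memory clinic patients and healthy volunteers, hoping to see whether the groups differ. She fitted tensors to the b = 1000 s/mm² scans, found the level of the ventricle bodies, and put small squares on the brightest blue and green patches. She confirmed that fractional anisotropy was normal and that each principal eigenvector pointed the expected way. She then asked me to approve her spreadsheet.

I asked for a second placement, because voxels containing some left–right crossing fibres pass all her checks. Those fibres push Dxx and the index upward, and degeneration may leave patients with fewer, exaggerating a group difference. She should blank every colour-map voxel whose middle-to-smallest eigenvalue ratio, λ2/λ3, exceeds about 1.8, having tested that provisional limit on known crossings. Working blinded, she should then redraw each square clear of the blanks. Both results belong in her report, since the ratio resembles ALPS itself and some decrease is therefore automatic.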